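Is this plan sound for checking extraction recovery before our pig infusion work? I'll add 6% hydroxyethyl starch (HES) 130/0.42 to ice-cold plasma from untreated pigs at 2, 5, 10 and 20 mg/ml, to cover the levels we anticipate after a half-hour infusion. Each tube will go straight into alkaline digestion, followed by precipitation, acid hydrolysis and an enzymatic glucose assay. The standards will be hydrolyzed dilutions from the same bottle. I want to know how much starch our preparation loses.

Yes, it is sound. The concern with an enzymatic HES assay is that it detects only unsubstituted glucose, so it underreads any sample whose starch is more substituted than the calibrator. After a half-hour infusion in pigs, it can already read about a fifth below a total-glucose assay, probably because the lightly substituted material is cleaved and cleared first.

Your starch goes into cold plasma and is processed immediately. It is undegraded and comes from the same bottle as the standards, so the enzymatic assay is the right tool. Here is one workable procedure.

1. Prepare replicate spikes on ice, allowing for the added volume when calculating their concentrations. Include unspiked plasma as a blank.
2. Immediately mix 1 ml of each with 0.5 ml of 35% KOH and boil for 60 minutes.
3. Let the tubes cool, add 12 ml absolute ethanol, and leave them on ice for 60 minutes.
4. Centrifuge at 3000 rpm for 60 minutes and remove the supernatant without disturbing the pellet.
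5. Boil the pellet in 5 ml of 2N HCl for 50 minutes. Cool, neutralize with 5 ml of 2N NaOH, and filter.
6. Take the standards through the same hydrolysis and neutralization, matching the final volume. Leave out their digestion and precipitation, or the losses you want to measure would cancel.
7. Assay everything enzymatically within the kit's linear range.
8. Calculate percent recovery as 100 × (spiked result − blank result)/concentration added.

If recovery is poor, look for incomplete precipitation, lost pellet, uneven hydrolysis or a hydrolysate whose pH doesn't suit the kit. If the blank is high, check for carryover or interference.

Good recovery here won't validate the enzyme for plasma drawn after infusion, where total glucose is the default. For this recovery check, go ahead with the kit and standards you have chosen.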